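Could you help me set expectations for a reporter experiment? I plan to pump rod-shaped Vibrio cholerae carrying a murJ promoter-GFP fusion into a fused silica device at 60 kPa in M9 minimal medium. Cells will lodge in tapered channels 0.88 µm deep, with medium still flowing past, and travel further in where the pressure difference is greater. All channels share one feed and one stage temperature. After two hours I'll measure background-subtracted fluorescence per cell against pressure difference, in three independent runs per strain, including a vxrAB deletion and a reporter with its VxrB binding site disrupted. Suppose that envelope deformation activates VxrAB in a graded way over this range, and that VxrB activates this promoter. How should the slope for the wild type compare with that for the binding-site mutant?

Let's follow one cell into the device. It passes briefly through the tubing, wedges in a taper and stays squeezed for two hours, more tightly where the pressure difference is greater. On our assumption, VxrAB responds in proportion and GFP accumulates. Two hours allows expression and maturation of a typical GFP, and because we image the cell in place, it has no chance to recover before measurement.

Could it be responding to something else about the device? Fused silica doesn't supply oxygen, so a cell in a sealed channel could become starved and mature its GFP poorly. Here, though, medium keeps flowing past, renewing oxygen and nutrients and removing waste. Feed, temperature and surface material are shared, so they should mainly shift the baseline. To create a false difference between slopes, a device effect would have to both track pressure difference and act through the VxrB site. Local flow does vary, but there is little reason to think it rivals deformation as a VxrAB input.

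Squeezing could also alter growth, GFP dilution or apparent brightness. Our binding-site mutant experiences the same squeeze and retains VxrAB, so it should share those effects, which may give it a small slope of its own.

We should therefore expect a positive wild-type slope, clearly steeper than that of the binding-site mutant. The mutant should be roughly flat, probably with lower basal fluorescence, and the vxrAB deletion should also be roughly flat. The difference between the wild-type and binding-site slopes is our measure of VxrB-dependent induction.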